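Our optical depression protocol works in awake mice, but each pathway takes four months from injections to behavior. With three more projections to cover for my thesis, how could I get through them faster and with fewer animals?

Overlap the three projections, and only take those that pass a small physiology screen into behavior. Much of the four months is probably expression time, so staggered cohorts could finish in seven or eight months instead of twelve.

- Inject three or four mice per pathway now, checking targeting and whether the evoked response depresses. Your protocol may not transfer to every synapse.
- Start behavioral cohorts two or three weeks apart, booking the rig first so that expression times stay matched.
- Share one control group where the source region and task are the same, spreading its mice across implant sites and batches. At ten per group, that means 40 mice instead of 60.
- Test each mouse before and after depression if the task tolerates repetition. Size groups from your existing variance, assuming a somewhat smaller effect.
- Check whether responses are already stable at four weeks, if you currently wait six to eight. Long projections may need the full time.

If the projections share a source, one injection with fibers over two targets saves more mice, but only if the behavior recovers between tests and collaterals are sparse. I'd skip two-color opsins, since validating crosstalk could eat the time saved. If surgery or rig time is the bottleneck, run the strongest candidate fully and report physiology alone for the others.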